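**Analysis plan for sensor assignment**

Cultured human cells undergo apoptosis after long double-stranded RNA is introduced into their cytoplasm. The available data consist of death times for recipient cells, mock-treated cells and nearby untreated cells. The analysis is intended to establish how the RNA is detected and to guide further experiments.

We will not infer the sensing compartment from the delivery route. In HeLa, endosomal TRIF signalling kills efficiently only after PKR depletes the caspase 8 inhibitor cFLIP, and other cells need checking.

We will follow survival over 3 to 24 hours after removing PKR, TRIF or both, and after blocking endosomal acidification, even if bystanders remain unresponsive. Crucially, we will activate PKR and TLR3 separately and simultaneously. Cooperation will be supported if the jointly treated surviving fraction falls below the product of the individual fractions, and TRIF loss closes that gap.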